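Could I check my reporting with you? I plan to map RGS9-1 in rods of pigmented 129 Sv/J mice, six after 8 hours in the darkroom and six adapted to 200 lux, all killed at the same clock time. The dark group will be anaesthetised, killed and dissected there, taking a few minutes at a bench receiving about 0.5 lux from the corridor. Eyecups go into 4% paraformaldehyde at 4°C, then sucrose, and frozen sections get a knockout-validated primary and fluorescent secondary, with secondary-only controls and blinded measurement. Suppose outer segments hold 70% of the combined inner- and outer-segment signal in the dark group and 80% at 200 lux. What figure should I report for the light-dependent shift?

Immunostaining shows where the protein was when fixation stopped it moving, and rods keep responding to light throughout anaesthesia and dissection. So I need to think about that bench. Although 0.5 lux is 400 times below 200 lux, it is brighter than full moonlight, and rods detect single photons. As a rough estimate, each rod would absorb tens of photons a second or more, making thousands over a few minutes, and pigmentation offers little protection once the eye is open.

Could RGS9-1 move that quickly? Other rod proteins redistribute within minutes, so if its threshold is low, much of the shift could be over before fixation. Your 70% therefore can't stand as a dark baseline.

I wouldn't report a dark-to-light figure from this design. You would have a difference of 10 percentage points between brief dim exposure and 200 lux, and the full shift could be considerably larger. Block the corridor light, do everything from anaesthesia through fixation under infrared, and calculate the shift from those animals.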